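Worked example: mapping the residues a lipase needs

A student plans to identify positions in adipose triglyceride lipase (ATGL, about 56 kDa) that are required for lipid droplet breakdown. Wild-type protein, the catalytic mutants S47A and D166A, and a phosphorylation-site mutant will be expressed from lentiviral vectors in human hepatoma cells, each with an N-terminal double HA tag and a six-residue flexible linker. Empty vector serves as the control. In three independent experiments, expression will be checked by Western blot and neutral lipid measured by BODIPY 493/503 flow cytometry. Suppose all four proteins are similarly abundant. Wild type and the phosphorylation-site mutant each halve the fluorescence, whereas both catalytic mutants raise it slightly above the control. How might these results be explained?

Think of what each protein meets in your cells. They continually make and break down triglyceride, and they already have their own ATGL and its activator, ABHD5. Extra active enzyme shifts that balance toward breakdown. An inactive copy can still occupy the droplet surface and bind ABHD5, potentially hindering the endogenous enzyme.

You might wonder whether the tag disturbs this behaviour. It would have to impair the mutants selectively to explain the pattern, yet all four proteins carry it, their abundance is similar, and tagged wild type clearly works. Lipolysis could also continue while cells are detached and waiting for cytometry, but a short, matched wait is unlikely to halve stores compared with days of expression, and any such loss would still reflect enzyme activity.

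The likeliest explanation is that Ser47 and Asp166, which form the catalytic dyad, are both required for ATGL-driven droplet breakdown. The slight rise above empty vector fits a mild dominant-negative effect, through competition for ABHD5 or droplet binding sites, although these data do not establish that mechanism. The phosphorylation-site mutant retains activity, so that particular residue is not required for lowering neutral lipid under these conditions. It could still tune activity at endogenous expression levels or after stimulation, since overexpression can conceal modest regulatory effects.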